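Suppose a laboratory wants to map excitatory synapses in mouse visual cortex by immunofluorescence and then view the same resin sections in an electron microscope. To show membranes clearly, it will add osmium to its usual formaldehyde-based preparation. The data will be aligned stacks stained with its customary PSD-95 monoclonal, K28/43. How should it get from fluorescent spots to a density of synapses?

A spot appears wherever antibody sticks or the tissue fluoresces by itself. As simple bookkeeping, the observed density is

D = pS + B,

where S is the true synapse density, p is the fraction detected and B is the density of spurious spots. Taking D for S assumes that p is high and B is small.

Both terms depend on the clone and the tissue together. K28/43 works in standard mouse sections, but after osmium it labels densely and nonspecifically, making B large. In human autopsy cortex it loses specific labeling, for unknown reasons, so p collapses. These failures are known only qualitatively, so there is no correction factor. The terms have to be told apart by controls.

1. To distinguish synapses from B, use geometry. Cut serial 70 nm sections and add a synapsin antibody. Real PSD-95 spots abut synapsin and usually continue into a second section. Set aside nuclei and lipofuscin.
2. To distinguish the clone's behavior from S, add an independent PSD-95 antibody, which faces the same synapses.
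3. To distinguish the preparation from a bad staining run, stain known-good, osmium-free cortex alongside.

The decisions follow. Agreement at synapses in both tissues supports keeping a clone. Failure of both antibodies calls for examining preservation and processing before saying anything about S. Failure of your clone alone calls for screening others, starting with its siblings and including archived ones.

Because p and B depend on the material, that screen must use the osmium-treated sections themselves. Blots, conventional immunohistochemistry and embedded transfected cells cannot stand in for them.

K28/38, K28/74, K28/86 and K28/91 work in osmium-treated mouse cortex, although immunogold labeling is usually sparse even with these. Plan to replace K28/43 with one of the four, confirm it with the controls above, and divide its synapsin-paired count by the imaged volume.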